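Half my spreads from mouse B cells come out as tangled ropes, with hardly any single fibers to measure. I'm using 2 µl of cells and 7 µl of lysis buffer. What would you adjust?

Dilute the cells first, since ropes usually mean too much DNA and your volumes are standard. Try 250, 500 and 1,000 cells per µl side by side, resuspending well just before spotting, because activated B cells clump.

If ropes persist at low density, lysis is probably incomplete. Let the cell drop evaporate until tacky but not dry, add the buffer, stir gently with the tip, and compare 5 and 10 minutes of lysis. Check that the SDS hasn't precipitated.

Then tilt to about 15 degrees so the drop takes 3 to 5 minutes to run down. If it races or stalls, adjust the angle or try another box of slides.

On the slides you already have, look along the edges and far end of the spread, where single fibers often survive.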